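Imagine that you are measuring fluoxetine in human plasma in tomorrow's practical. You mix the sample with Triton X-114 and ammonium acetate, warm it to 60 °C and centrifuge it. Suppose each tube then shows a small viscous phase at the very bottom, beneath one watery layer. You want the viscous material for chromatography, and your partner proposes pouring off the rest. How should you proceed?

Your partner is right. There is a case where pouring falls short: near neutral pH, plasma mixtures with 6% Triton X-114 and 20–30% ammonium acetate can separate into three layers. The surfactant then rests on dense, salty liquid, which stays behind and dilutes it.

But look at where our viscous phase is. It occupies the very bottom of the tube, so there is no liquid under it to leave behind. Counting two layers, with the surfactant lowest, settles the matter. Decant the water, keep the extract and dilute it for injection as usual.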